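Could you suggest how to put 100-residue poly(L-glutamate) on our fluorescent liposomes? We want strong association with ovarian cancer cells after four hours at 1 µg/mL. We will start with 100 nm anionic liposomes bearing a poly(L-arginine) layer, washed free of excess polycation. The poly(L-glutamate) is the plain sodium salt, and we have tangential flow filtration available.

Free polycation would form stray complexes with your polymer, but your washing takes care of that.

The larger question with any coating is how its chains will sit. Crowded chains tethered by one end probably stand up as a hydrated brush, hiding a surface that cells would otherwise bind. In one ovarian cancer line, poly(L-glutamate) attached that way lowers association about tenfold relative to bare liposomes.

That arrangement needs an end anchor, however, and your chains have none. They will meet a positive surface and stick at many points along their length. Adsorption over poly(L-arginine) is the format that raises association about tenfold in the same line, though your gain may differ.

So use ordinary layer-by-layer adsorption. Add the washed liposomes to excess poly(L-glutamate) with rapid mixing, filter away the free polymer, and confirm as usual that the charge has turned negative. Then dose at 1 µg/mL as planned.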